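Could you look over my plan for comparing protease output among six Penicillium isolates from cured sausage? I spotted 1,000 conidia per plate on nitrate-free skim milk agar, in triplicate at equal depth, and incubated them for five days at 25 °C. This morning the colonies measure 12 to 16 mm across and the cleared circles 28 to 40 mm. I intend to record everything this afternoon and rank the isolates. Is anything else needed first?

Go ahead this afternoon. With moulds, my one concern would be mycelium advancing over the digested agar and leaving little or no margin to read. That happens with rapid spreaders, and the remedy is to refrigerate the grown plates so that digestion can move past a stationary colony. Your largest colony is 16 mm and your smallest circle is 28 mm, so every isolate already has at least 6 mm of exposed halo. You have no need for a cold step.

Photograph all eighteen plates against a dark background with a ruler in view. Take two perpendicular readings of each colony and each cleared circle, and average each pair. Subtract the colony diameter from the clearing diameter and halve the result to get halo width. Finish in one sitting, since the zones are still developing, and tabulate both diameters beside the widths and the variation among triplicates.

Regard the order as a rough screen. If a difference will decide which isolate you use, check it in culture supernatants under conditions relevant to curing.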